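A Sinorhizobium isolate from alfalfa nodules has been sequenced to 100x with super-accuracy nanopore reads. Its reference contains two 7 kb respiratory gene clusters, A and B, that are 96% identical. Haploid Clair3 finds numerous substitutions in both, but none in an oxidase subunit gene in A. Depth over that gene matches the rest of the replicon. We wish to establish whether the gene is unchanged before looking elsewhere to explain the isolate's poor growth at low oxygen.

Begin with a position where the isolate's A has a new base and its B has the base found in reference A. With many such strain differences, a read can fit the opposite cluster better than its own.

Let each cluster yield depth D. Let a be the fraction of A reads sent to B, and b the fraction of B reads sent to A. Ignoring sequencing error, depth at A is D(1 − a + b), and the new base has frequency

f = (1 − a)/(1 − a + b).

Whenever a equals b, depth is exactly D, while f falls to 1 − a. A haploid caller may therefore miss the substitution at perfectly normal coverage. A nearby variant shared by both copies stays undiluted and is called. Most other callers can fail likewise, since they receive the same mixture. The procedure follows.

1. Find where exchange is possible. Self-align the reference with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60`, drop self-matches, and merge the intervals.
2. Tally differences in 100 bp windows and flag repeats above background. Include uncalled pileup differences, because dilution suppresses calls.
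3. Measure allele fractions across A and B. Mixtures far beyond single-copy noise suggest exchange, especially if one base belongs to the partner.
4. Repeat the calling with Medaka and the matching basecaller model. Support for its advantage is narrow, so verify it in the next step.
5. Drive b towards zero, which matters most. Use reads running well into unique flanks, preferably both, or a spanning de novo assembly. Count these reads instead of trusting average length. This remedy is reasoned from the mechanism, so confirm that the mixtures clear before comparing each consensus with its reference. Otherwise, investigate extra copies or mixed strains.
6. Declare the gene unchanged only on A-specific evidence. Failing that, record "no variants called; sequence unresolved in a variant-dense repeat."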